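**Removing unbound dye from labeled agarose**

Covalently dye-labeled agarose can retain unbound dye after weeks in occasionally changed plain water, so fluorescence that you assume is anchored may still move. Roughly a fifth of the signal can remain mobile after three weeks, although the evidence is thin. Why water removes it so slowly is unknown. Infrequent changes may simply be inefficient, and frequent, stirred, mildly alkaline washes might suffice.

Any solid that releases dye slowly can give a faint wash while still holding plenty. Whenever your result depends on the dye staying put, measure its mobility in the final gel.

Use DMSO and acetone to purify non-crosslinked agarose carrying a solvent-stable dye. For 150 mg of agarose, rinse with about 100 mL water, 150 mL acetone and 5 mL DMSO. Dissolve it in 20 mL DMSO for 90 minutes, then add acetone to precipitate it. Rinse with about 100 mL acetone and soak overnight in 200 mL acetone. Rinse with 50 mL water and 100 mL acetone, then air-dry in the dark for two days. This takes about three days and over 550 mL acetone, and gives agarose that still gels and has no detectable mobile dye. Which step matters most isn't established, so keep them all.

Verify by fluorescence recovery after photobleaching (FRAP). Cover a recast 1.5% gel with working medium and bleach three 10 µm spots about 100 µm above the glass. Follow each for 500 seconds and one for up to two hours. Confirm that a gel spiked with free dye recovers under identical settings. Your sample should bleach well and stay dark.

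Passing shows that the dye is immobile, without proving a covalent bond. If fluorescence recovers after purification, another cycle is the first thing to try.

The procedure works for aminooxy-5(6)-FAM and aminooxy-CF633 on periodate-activated agarose. The weeks-long persistence applies to FAM and shouldn't be assumed for every dye, but even highly water-soluble CF633 can resist an overnight water soak with brief acetone rinses. Success with other labels depends on their solubility and stability in DMSO and acetone, and the agarose must be able to dissolve. For similar materials, make this procedure your first choice and verify the product.

Aqueous washing is enough when your preparation already shows no mobile dye or leaching in the working medium. Exhaustive cleanup is also unnecessary when the dye merely makes a cell-free gel visible for handling. If your usual wash passes FRAP, keep it. If it fails, use DMSO and acetone, or try frequent buffered washes where those solvents are unsuitable, and adopt the simplest method that passes.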